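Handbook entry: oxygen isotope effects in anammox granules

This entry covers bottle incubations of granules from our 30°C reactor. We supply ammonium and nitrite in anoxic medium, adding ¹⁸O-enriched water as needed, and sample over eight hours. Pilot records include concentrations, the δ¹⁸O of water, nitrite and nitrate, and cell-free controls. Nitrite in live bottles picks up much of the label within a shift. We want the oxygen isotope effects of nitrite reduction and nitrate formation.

A true isotope effect is the same whatever the water's δ¹⁸O. When cells rapidly exchange oxygen between nitrite and water, however, fitted effects can shift with the label by several per mil. A joint fit to unlabelled and heavily labelled bottles blends that bias into the answer.

1. Prepare four waters in triplicate: unlabelled, +25, +55 and +110‰. The middle levels separate trend from scatter. Divide each granule batch among all four so that batch differences cannot mimic a trend.

2. Write isotope mass balances with the nitrite exchange term k(δwater + εeq − δnitrite). Fix the equilibrium offset εeq near 12‰ at 30°C. Because cells accelerate exchange, make k the measured abiotic rate plus a fitted biological rate.

3. Give new nitrate a δ¹⁸O of about ⅔δnitrite + ⅓δwater − E, reflecting its two oxygen sources. Here E = ⅔εoxidation + ⅓εwater, and εwater describes water oxygen incorporation.

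4. **Fit each bottle alone and plot every parameter against water δ¹⁸O. Pool only if none shows a trend.** This step matters most, because close fits can conceal bias. Include E, which can drift even though it is better constrained than its components.

5. If anything drifts, refit with k fixed at a series of shared values, because exchange missed by the model is the likely, though unconfirmed, cause. Recheck every plot, since one trend may vanish while another stays.

6. Report surviving drift as model uncertainty. For natural-abundance work, favour near-natural water, without assuming it is unbiased, and test sensitivity over the full range. Use strong labels mainly to constrain exchange, and reassess that rate for field cell densities.

7. Allow either sign and compare posteriors with priors. Otherwise, you may report an assumption as a finding.

Evidence for the size of this drift is thin, so let step 4 establish it for our granules.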